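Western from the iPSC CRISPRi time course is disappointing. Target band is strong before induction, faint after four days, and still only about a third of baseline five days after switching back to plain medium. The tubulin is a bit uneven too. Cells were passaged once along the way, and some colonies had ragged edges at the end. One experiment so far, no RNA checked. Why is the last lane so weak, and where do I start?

Most likely five days is too short, since dox clearance, reversal of KRAB silencing and protein resynthesis all take time. Uneven loading or differentiation could also contribute.

- Start by normalising to a total protein stain, rerunning the lysates if needed. Loading could shift that one-third estimate considerably.
- Repeat with samples at 0, 5, 10 and 14 days after washout, alongside uninduced and non-targeting controls. Wash three times and passage at withdrawal to reduce carryover.
- Add qPCR for the target and dCas9. Recovered target RNA means the protein is lagging, while persistent dCas9 RNA suggests residual induction.
- Stain for OCT4, since ragged edges may mean differentiation, which could itself lower your target.

If target RNA stays low at two weeks in pluripotent cells with dCas9 off, suspect lasting silencing and try a shorter pulse or another guide.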